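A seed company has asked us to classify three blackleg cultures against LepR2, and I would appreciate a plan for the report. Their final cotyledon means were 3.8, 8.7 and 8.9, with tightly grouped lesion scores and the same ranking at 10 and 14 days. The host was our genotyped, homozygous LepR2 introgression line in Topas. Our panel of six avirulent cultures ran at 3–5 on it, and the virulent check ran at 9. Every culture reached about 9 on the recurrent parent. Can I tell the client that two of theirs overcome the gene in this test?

A cotyledon score reflects the plant's genetic background as well as the interaction between its resistance gene and the fungus. Where the background supports LepR2 poorly, an avirulent culture can score near the top of the scale, and apparent virulence has to be checked in a better host. You have already used that better host. Your Topas line restrained the whole panel of six avirulent cultures, so you can take its readings at face value and tell the client yes.

Begin the report with the identity of the line and the control results. Next, show each submitted culture on the differential and the recurrent parent side by side. Classify the cultures at 8.7 and 8.9 as virulent, since LepR2 gave them practically no check. Classify the one at 3.8 as avirulent, since it falls within your reference range while causing full disease on the parent.

Close by explaining that these classifications describe seedling reactions and do not measure how the company's varieties will fare on farms. You can send the report without further inoculations.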